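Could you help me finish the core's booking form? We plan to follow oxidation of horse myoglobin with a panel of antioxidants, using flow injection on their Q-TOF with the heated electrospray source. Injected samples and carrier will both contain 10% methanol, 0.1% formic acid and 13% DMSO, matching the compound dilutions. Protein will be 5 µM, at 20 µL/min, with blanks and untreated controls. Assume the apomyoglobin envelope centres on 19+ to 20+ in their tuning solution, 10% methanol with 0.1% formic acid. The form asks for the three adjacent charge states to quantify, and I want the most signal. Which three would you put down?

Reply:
The tuning envelope would suggest 19+ to 21+, but it was measured without DMSO, and 13% is enough to change the spray considerably. DMSO boils at 189 °C, so methanol and water leave first and the droplets that release your protein will be much richer in it than the carrier is.

DMSO at this level has a reputation for supercharging, which might argue for going higher. Much of that effect, though, comes from unfolding proteins sprayed from native solutions. Your myoglobin is in 0.1% formic acid, and an envelope at 19+ to 20+ shows that it has already lost its haem and opened up. There is little further charge to gain by that route.

What remains mostly points downward, although results on whether DMSO lowers charge at this level differ between labs. Without DMSO, your late droplets are essentially water, whereas DMSO has a surface tension of about 43 mN/m against water's 72. The charge a droplet can hold scales with the square root of that value, which would take 19.5 to about 15 in the limiting case. That is only a rough guide for an unfolded chain, but DMSO is also a much stronger gas-phase base than water or methanol and can remove protons from the most highly charged ions. The heated source should help shed adducts, though it won't prevent the enrichment, and source settings could move the peak by a charge or two.

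The chemistry you're following matters less to this choice. Adding a few oxygens shifts each peak by only about one m/z unit per oxygen and should leave the envelope broadly in place. Matching DMSO across samples and carrier also keeps the distribution steady through each injection.

I'd put down 15+, 16+ and 17+, at about m/z 1131.1, 1060.5 and 998.1. A downward shift seems more likely than not, while the exact trio is an estimate. Ask the core to record full scans, so the first untreated injection in your actual carrier can confirm or move those windows.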